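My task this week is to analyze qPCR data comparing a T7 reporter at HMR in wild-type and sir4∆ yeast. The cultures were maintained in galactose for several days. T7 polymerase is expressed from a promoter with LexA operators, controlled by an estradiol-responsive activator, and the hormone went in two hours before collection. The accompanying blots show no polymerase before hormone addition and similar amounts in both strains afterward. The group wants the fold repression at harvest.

Days of galactose growth cause trouble when galactose switches on the polymerase. Extended contact with the enzyme lets silenced DNA be transcribed, hiding most of its early protection, and the remedy is raffinose growth followed by early sampling.

In these strains, however, estradiol is the switch, and the blots confirm that it was off beforehand. Exposure lasted two hours at most, whatever the sugar. I will therefore use the existing data, divide the mutant's reporter/control value by the wild type's, and record the hormone treatment time beside the answer.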